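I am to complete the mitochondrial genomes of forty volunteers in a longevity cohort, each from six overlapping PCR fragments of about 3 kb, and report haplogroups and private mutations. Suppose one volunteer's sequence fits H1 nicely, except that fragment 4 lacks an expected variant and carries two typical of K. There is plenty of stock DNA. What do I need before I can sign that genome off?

A hasty report would say "H1 with private mutations" as soon as fragment 4 repeated, and it could give this volunteer the wrong haplogroup. Usually the odd fragment is the faulty one. Sometimes, though, it alone matches the stock, and the other five come from different DNA, probably another sample in the series. It then reproduces perfectly while the real error goes untested.

I'll first compare raw reads where fragment 4 overlaps fragments 3 and 5, because disagreement at lineage markers points to different templates. Next I'll re-amplify and sequence all of fragment 4 from stock, overlaps included, with a blank. The overlaps may hold no markers, so I also need the test that matters most: a fresh read, from stock, of a majority segment where H1 and K differ.

If fragment 4 changes to fit H1 and the majority holds, I'll replace it. If both reproduce, I can assess the variants as private mutations. If the fresh reads contradict the majority, I'll resequence the whole genome before assigning any haplogroup.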